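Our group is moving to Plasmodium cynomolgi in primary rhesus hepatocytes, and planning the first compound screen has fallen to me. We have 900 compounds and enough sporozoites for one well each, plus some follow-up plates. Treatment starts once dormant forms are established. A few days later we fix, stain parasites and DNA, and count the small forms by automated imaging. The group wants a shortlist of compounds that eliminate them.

What I will really be counting is parasites that have not been cleared. In P. vivax cultures, clearance often fails when hepatocytes are poisoned, so counts fall with dose and then climb again. Simply picking the emptiest wells could lose selective compounds that we overdosed. The mechanism is unproven and the observation comes from one platform, so I must check it in our rhesus cells.

1. I will count host nuclei in every well and aim for 40–50 hypnozoites per vehicle well. After verifying that 200 nM nigericin works as our positive control, I will calculate inhibition as 100 × (vehicle − test)/(vehicle − positive control).

2. I will screen at 10 µM, adding a lower dose if material stretches, and advance nontoxic compounds above about 75% inhibition.

3. I will also retest everything that removes roughly 20% or more of the nuclei, even with no drop in parasites. This is the step that recovers hidden actives. If wells are scarce, 1 and 0.1 µM come first. Most of these compounds will be nonselective.

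4. Confirmation will use about twelve threefold dilutions from 50 µM, in duplicate. I will measure toxicity again, because single wells often miss it and HepG2 data are a poor substitute.

5. I will estimate CC20, the concentration causing 20% nuclei loss, or report a bound. Points showing both toxicity and rebound will stay on the plot but out of the sigmoid fit, where they would understate maximum inhibition and distort the EC50.

6. The shortlist will require reproducible inhibition with nuclei intact. Even 15–20% host loss can reduce parasites nonspecifically, and a threefold ratio of EC50s alone does not prove selectivity.

If counts rebound over healthy cells, I will examine precipitation, dispensing and segmentation. Suspected slow-clearing compounds will need a longer assay, around 12–20 days.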